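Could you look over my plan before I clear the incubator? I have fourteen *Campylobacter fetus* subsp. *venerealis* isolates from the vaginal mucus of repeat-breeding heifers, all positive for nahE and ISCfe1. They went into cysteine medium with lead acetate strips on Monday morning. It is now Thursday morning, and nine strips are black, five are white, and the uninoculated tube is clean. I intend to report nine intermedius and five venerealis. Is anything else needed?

Monday to Thursday is only 72 hours, when about a fifth of intermedius isolates have yet to show H₂S. Hold those five as pending. Leave them sealed and microaerobic at 37 °C, with the blank, until Saturday. Most slow producers will blacken by then, and you can call them intermedius if the blank is unchanged. Put any still white through L-cysteine transporter PCR, expecting 714 bp for intermedius or 310 bp for venerealis. The five-day cutoff is only lightly validated, so without PCR your venerealis calls remain presumptive. Report the infections today.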